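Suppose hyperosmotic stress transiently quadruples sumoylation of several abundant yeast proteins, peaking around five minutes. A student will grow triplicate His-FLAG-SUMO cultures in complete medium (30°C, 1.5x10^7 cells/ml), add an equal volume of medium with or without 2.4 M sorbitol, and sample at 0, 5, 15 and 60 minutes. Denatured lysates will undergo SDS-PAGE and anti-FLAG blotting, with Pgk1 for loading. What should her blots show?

SUMO is attached through a covalent bond that survives SDS-PAGE, and denaturing lysis inactivates the proteases that would remove it. Anti-FLAG therefore reveals a ladder of conjugates, with abundant targets forming prominent bands. Mixing equal volumes gives 1.2 M sorbitol, a strong osmotic shock, and dilutes treated and control cultures equally.

A response peculiar to sorbitol would require some chemical or metabolic action beyond drawing out water. Laboratory yeast takes up and metabolises very little sorbitol over these times in glucose medium, so it acts essentially as an osmotic agent and the prediction stands.

Her time-zero lanes should show matching basal ladders. At five minutes, several bands in the sorbitol samples should be roughly four times stronger relative to Pgk1, although total lane signal may rise less because other conjugates need not change. Those bands should be declining by 15 minutes and probably near baseline by 60, as the cells accumulate glycerol and adapt. Across all three replicates, mock samples should stay near basal levels and Pgk1 should remain even.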